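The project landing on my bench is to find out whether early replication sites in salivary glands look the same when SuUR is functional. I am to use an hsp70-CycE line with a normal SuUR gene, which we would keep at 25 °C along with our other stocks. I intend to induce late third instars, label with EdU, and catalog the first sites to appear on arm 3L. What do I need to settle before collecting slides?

Above all I need nuclei that start close together, and that makes pulse temperature my main decision. In late third instar hsp70-CycE; SuUR mutants reared at 18 °C, the standard 37 °C scatters gland nuclei into S phase, and they need around two to three hours to label fully. At 35 °C they are all replicating by 90 minutes. Scatter like that would leave me few nuclei showing the first sites at any one dissection.

My line differs in both genotype and rearing temperature, and it is unproven that the advantage or the schedule transfers. So 35 °C is my starting point, with a timing check built into the first run.

1. I will choose larvae on the verge of pupation, judging by stage because they develop faster at 25 °C. That should keep natural S phases to a minimum.
2. I will leave some unshocked to see how much background replication this line has.
3. The rest will get 30 minutes at 35 °C, followed by recovery at room temperature.
4. I will dissect 70 and 90 minutes after the pulse, keeping spare larvae for a sample at two hours.
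5. Each set of glands will go into 4 µM EdU for 7–10 minutes and then directly into fixative.
6. I will record the fraction of labeled nuclei and the pattern in each. A slide can be entirely labeled and still hold a broad mixture of stages.

I am looking for clusters of very early nuclei in every gland, followed soon afterward by nearly complete labeling, well above the controls. If that sequence comes earlier or later in this line, I will move the dissections to match. I won't go past about three hours, when induced nuclei become impossible to identify even in the mutant. I will book the bath at 35 °C and build the catalog from the earliest time that reliably gives those clusters.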